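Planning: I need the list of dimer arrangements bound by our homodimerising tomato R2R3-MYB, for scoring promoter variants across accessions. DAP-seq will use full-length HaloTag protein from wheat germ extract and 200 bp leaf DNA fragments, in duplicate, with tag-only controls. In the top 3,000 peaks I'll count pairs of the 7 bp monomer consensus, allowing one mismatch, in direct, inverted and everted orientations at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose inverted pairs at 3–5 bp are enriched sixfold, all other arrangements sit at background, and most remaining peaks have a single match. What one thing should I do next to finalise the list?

Before I write down inverted pairs at 3–5 bp as the whole list, I should account for why all those single-match fragments stayed on the beads. Sticking to the tag or resin is an unlikely explanation, since the tag-only controls cover that and these peaks do carry the motif. Fragment length isn't hiding partners either, because my widest arrangement spans 34 bp and fits easily within 200 bp.

Leaf DNA keeps its methylation, which could suppress individual sites. But it would have to remove nearly every genomic copy of an arrangement to erase it, and the promoters I care about are mostly lightly methylated. That doesn't justify another run with amplified DNA.

What I can't dismiss is how my counting sorts the fragments. A pair registers only if it contains two nearly intact 7 bp matches lying end to end or further apart. Two MYB domains could sit closer, on different faces of the helix, with their sites sharing bases. That is a negative gap, which I never test. Sharing bases could also force one site two or more mismatches from the consensus, so a real dimer element would be filed as a single match. The sixfold enrichment says nothing about this possibility. Those peaks might reflect one subunit binding alone, but if they conceal a compact element, I would score variants in its second half as harmless.

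Simply extending the pair count to negative gaps would retain the same mismatch cutoff, so I need to let the sequences show me any partner. I'll align the single-match peaks on their match, orient them by strand, and compare base frequencies at each flanking position with those around equivalent unbound matches. An overlapping or degenerate partner should appear as part of a second motif at a fixed offset.

That alignment is my next step, and I'll add an arrangement only if both replicates show it. I trust the inverted class, but its being the only one remains uncertain.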